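A block that holds in one environment may let activity through in another.

One weakened strain of the parasite Toxoplasma cannot grow in culture without added uracil. It nevertheless multiplies slowly in immunodeficient mice, probably on traces of host uracil. Withholding what a system supposedly needs does not prove that it has stopped.

Exercise.

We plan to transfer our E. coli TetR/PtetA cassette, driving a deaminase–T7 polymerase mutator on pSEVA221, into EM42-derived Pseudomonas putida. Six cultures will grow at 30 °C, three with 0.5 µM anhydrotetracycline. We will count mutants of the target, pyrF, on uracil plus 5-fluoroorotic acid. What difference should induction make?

Solution. Omitting inducer resembles omitting uracil, and the new bacterium, like the mouse, is an untested environment. Untreated cultures may mutate too, making the mutator look ineffective.

Unlike the parasite's slow growth, this escape can be nearly complete. The cassette can give about onefold induction in this lineage despite low copy number, so expect similar counts. The cause is unknown, and other labs find some identically named cassettes inducible.

Check yours by putting GFP in the same cassette and backbone. Run cytometry in both species at zero, one and two hours, with and without inducer, beside empty-vector cells. If treated and untreated peaks are bright and overlap, assume that mutation starts when the plasmid enters, and judge the mutator against a polymerase-only control.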